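A snail neuron alone in a dish depolarizes by a few millivolts when given nitric oxide. Inside its ganglion, it barely responds, because the tissue already releases the gas, probably at saturating levels. In general, a signal's importance is underestimated wherever the environment delivers it first.

Exercise

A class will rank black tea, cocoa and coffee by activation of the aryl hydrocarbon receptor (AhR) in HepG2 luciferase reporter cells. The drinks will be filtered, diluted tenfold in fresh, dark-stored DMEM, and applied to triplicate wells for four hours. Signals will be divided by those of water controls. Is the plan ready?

Solution

The controls are surrounded by many compounds, and any that engage the receptor will use up part of its response. DMEM does so, acting as the ganglion does, while the drinks are the added gas. All three could look misleadingly weak, so the plan needs revising.

Darkness does not prevent DMEM from raising the signal as much as 200–300-fold over phosphate-buffered saline (PBS), and 10% fetal bovine serum damps it inconsistently. Rinse the cells and apply the drinks in warm calcium- and magnesium-free PBS, 100 µL per well, for four hours at 37°C. Check attachment before lysing. Repeat in pure adult human serum, where the order may reverse, and label each ranking with its fluid.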